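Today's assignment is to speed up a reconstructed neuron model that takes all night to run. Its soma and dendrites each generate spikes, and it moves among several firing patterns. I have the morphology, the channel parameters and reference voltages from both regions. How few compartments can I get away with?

Simply collapsing branches would pull the two spike generators together. That can cost a Purkinje model its tonic firing, or a pyramidal model its bursts, and I shouldn't count on extra dendritic load to compensate. I'll put one long, thin, active compartment between the soma and the collapsed dendrites, rescaling dendritic membrane properties by original over reduced area. Then I'll adjust its length, at this model's axial resistivity, against every reference pattern. Missing bursts mean searching in both directions. The evidence for this is narrow, so my own trace comparisons must decide.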